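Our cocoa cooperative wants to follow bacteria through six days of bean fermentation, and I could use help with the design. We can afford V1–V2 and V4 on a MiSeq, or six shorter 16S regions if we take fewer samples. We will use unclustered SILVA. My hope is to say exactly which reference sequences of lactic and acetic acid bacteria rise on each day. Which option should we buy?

Choose by counting what each design distinguishes, because neither assures you of exact sequences. In mock communities, two standard regions reduce average ambiguity about twofold, and for some species resolve worse than the better region alone. Six short regions reduce it roughly a hundredfold against one of the six, yet often leave several candidates. With unclustered Greengenes, such a panel leaves most entries tied, and SILVA needs its own count.

Expand entries with up to three ambiguous bases, discard those with more, and deduplicate. Simulate PCR with at most two mismatches per primer, and keep only the bases you would sequence. Adding regions one by one, group identical entries and count those left alone, both overall and among your lactic and acetic acid bacteria.

Buy the smallest panel that separates the candidates you care about, since extra regions cost PCRs and divide reads. Fit its regions jointly, and plot daily abundances by group, giving each group's effective number of candidates as the exponential of its Shannon entropy.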